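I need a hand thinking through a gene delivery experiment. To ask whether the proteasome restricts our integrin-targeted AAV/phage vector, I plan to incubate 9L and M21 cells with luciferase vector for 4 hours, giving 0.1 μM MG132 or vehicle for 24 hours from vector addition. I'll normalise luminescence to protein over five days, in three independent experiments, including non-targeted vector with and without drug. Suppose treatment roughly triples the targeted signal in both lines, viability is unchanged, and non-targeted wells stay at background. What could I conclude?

Your dose is low, so I would first check that there is enough drug. Half a millilitre at 0.1 μM holds about 3 × 10^13 molecules, against roughly 10^11 proteasomes in a well of 100,000 cells. Binding will not exhaust it, and you can expect partial inhibition during the first day, while incoming particles are being processed.

Could the drug simply preserve luciferase or boost its promoter? Your non-targeted wells cannot tell you, since they have almost no expression to amplify. Timing helps more. MG132 reverses within hours of washout and luciferase has a half-life of roughly three to four hours, so by day 3 more than ten half-lives have passed. Stabilised enzyme could not sustain a tripling then, and an acute transcriptional response should also have largely faded. Normalisation is an unlikely explanation too, as protein per cell would have to fall by two-thirds in cells of unchanged viability.

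The other possibility is an action peculiar to MG132, which also inhibits calpains and lysosomal cathepsins. Calpain inhibition in cells generally takes around micromolar concentrations, roughly ten times yours. Cathepsins are harder to exclude, since your vector passes through endosomes. But to explain the whole effect, their partial inhibition would have to triple delivery in both a rat and a human line while inhibition of the drug's main target contributed nothing. That is possible, but it is the less likely reading at this dose.

If the tripling holds through the later days, you can conclude that brief, non-toxic MG132 treatment enhances targeted gene expression about threefold in both lines without detectable loss of targeting, supporting the proteasome as a restriction on this vector. You would not have shown that it degrades the particles directly. An unrelated inhibitor such as epoxomicin would firm up the attribution, and I would expect it to agree.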